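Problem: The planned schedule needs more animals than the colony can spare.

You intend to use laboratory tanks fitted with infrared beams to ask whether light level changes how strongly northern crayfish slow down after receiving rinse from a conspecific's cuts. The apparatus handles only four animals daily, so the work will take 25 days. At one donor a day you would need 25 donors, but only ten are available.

Likely cause: The schedule presumes that cue must be fresh. In fact, this rinse still lowers movement after about a month at −20°C, including when it is then diluted to one donor per 10 L.

Remedy: Combine rinse from three or more donors of both sexes and promptly freeze day-sized portions. Outcomes are inconsistent across labs, so use your beam tanks to compare water, fresh rinse and 25-day-old rinse, with both rinses at working strength. If stored rinse suppresses movement as much as fresh and more than water, replace the daily donors with frozen portions.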